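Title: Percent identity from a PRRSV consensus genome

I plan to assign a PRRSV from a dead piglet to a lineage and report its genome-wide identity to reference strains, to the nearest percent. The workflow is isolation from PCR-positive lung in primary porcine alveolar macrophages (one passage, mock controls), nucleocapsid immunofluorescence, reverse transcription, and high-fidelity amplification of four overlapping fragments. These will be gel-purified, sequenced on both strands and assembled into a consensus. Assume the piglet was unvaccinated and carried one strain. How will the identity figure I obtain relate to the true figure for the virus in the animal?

Let's start with the scale. A PRRSV genome is about 15,000 nucleotides long, so one percentage point of identity corresponds to roughly 150 positions. We can hold each possible error up against that number.

First, could culture change the virus? The piglet's single strain is still a cloud of close variants, and isolation could favour one of them. However, we are using one passage in the natural host cell, so pressure to adapt is weak. As a rough estimate, we might see between zero and ten consensus changes, which is under 0.1 percentage point.

Next, could copying distort the sequence? Reverse transcriptase and the polymerase both make mistakes, but these are scattered among many molecules. Because we sequence the pooled products on both strands, they largely disappear from the consensus. Even an early error inherited from very few templates would affect only an occasional position.

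Finally, do we compare the whole genome? The outermost primers impose their own sequence, and we miss anything beyond them, while the overlaps let us recover the internal primer sites. Provided the outer primers sit near the ends, we lose perhaps a few dozen to a hundred bases. Only the difference between their identity and that of the remaining genome matters, so the effect is tiny.

We should therefore expect the measured identity to match the true figure for the animal's consensus virus to the nearest percent, probably within roughly 0.1 point. The rounded number could differ only if the value lies almost on a rounding boundary. We can proceed as planned, trim the primer sequences, state the aligned length and how gaps were counted, and assign the lineage by phylogeny against the references, conventionally using ORF5.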